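Two checks that can be fooled by one fault are worth little more than one. Today's reading gave me two examples.

A mouse protein made of proline-arginine repeats can stay invisible in tissue sections to antibodies against both its tag and its repeats, although denatured extracts contain it. Possibly its shape hides it. Both stains need accessible target.

A fluorescent reporter can accidentally retain a piece of the protein it should track. The validating antibody then binds the reporter itself, and the two signals overlap even in the wrong cells. In both cases, the second opinion inherits the first one's weakness.

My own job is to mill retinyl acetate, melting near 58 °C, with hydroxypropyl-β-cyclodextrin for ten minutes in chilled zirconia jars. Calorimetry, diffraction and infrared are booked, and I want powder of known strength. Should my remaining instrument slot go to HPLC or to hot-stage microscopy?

Microscopy would be my second stain, asking again whether crystals remain. Destroyed drug could pass that test and the booked ones, leaving me with an overstated strength. I need the counterpart of the denatured extract.

HPLC gets the slot. Even short, cooled milling can remove about 40% of lipoic acid while solid-state results suggest success, and retinyl acetate might suffer too. I'll assay several portions against an unmilled mixture and divide intact drug mass by powder mass. Doses will follow that loading, and a large loss unexplained by extraction or jar rinses will send me to try freeze-drying.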